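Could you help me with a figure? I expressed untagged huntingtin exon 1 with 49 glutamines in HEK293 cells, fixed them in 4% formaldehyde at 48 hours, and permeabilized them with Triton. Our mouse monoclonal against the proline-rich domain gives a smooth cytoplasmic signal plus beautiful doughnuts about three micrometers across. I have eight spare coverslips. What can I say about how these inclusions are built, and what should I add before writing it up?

Use the spare coverslips to see whether a second antibody fills those same doughnuts. It is tempting to describe a core too dense for IgG, but two clones against the proline-rich domain can give a ring and a filled spot on one inclusion.

1. Look up your clone's exact epitope. Antibodies to the mixed segment between the proline repeats, or to the C-terminus, tend to label diffuse protein and rims. Those to the pure proline repeats can label interiors, but show diffuse protein poorly and miss some inclusions. Those to the N-terminal helix's hydrophobic face label inclusions weakly.

2. Pair your mouse antibody with a proline-repeat antibody from another host species. Leave out retrieval, which could alter the difference you are testing, and stain untransfected cells alongside.

3. Try several proline-repeat clones. Even those sharing an epitope can behave differently with glutamine length and sample type, so one failure tells you little.

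4. Draw lines through inclusion centers and compare the intensity profiles in both channels. Score every inclusion visible in either channel as ringed, filled or unlabeled for each antibody.

If the new antibody fills your rings, general IgG exclusion is unlikely, and you can report that rim and interior differ in epitope availability. If every clone gives rings, penetration, masking and epitope loss all remain possible. A fluorescent tag could then show protein in the center, though not whether antibodies get there.

Should you be unable to get another antibody, write that your epitope was detected at the rim. Add that this pattern depends on the clone and establishes neither an empty nor an impermeable core.

Finally, avoid translating brightness into protein amount or a particular fold, since closely spaced epitopes probably let both antibody arms bind. The evidence for these patterns is largely qualitative, and their molecular cause and relation to toxicity are unknown.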